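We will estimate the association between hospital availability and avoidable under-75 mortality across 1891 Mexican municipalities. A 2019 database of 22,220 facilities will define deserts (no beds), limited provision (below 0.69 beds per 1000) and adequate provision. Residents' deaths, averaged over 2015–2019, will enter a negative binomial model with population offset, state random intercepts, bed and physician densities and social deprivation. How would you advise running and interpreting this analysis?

I picture a resident developing chest pain in 2016. She waits for transport, travels and reaches whichever hospital exists that day. Does the 2019 database describe what she found? Usually it does, because hospitals persist for decades. Materially distorting the association would require a sizeable share of municipalities to change category within four years. I expect few did, mostly near the 0.69 threshold, causing slight blurring.

Her journey may also cross a municipal boundary. Counting her death by residence correctly avoids charging it to the receiving hospital's municipality. Still, her desert could be ten minutes or three hours from care, so the estimate describes local provision, averaged over those journeys.

I would go ahead with this design, since the negative binomial model and state intercepts accommodate extra variation and regional clustering. I would enter five-year death totals with a log person-years offset, account for age structure, and show results with and without bed density, because it also defines the categories. I would report rate ratios and 95% intervals for deserts and limited provision against adequate provision, interpreting them as adjusted municipal associations that do not establish the effect of building a hospital. The 2019 snapshot merits only a brief limitation.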